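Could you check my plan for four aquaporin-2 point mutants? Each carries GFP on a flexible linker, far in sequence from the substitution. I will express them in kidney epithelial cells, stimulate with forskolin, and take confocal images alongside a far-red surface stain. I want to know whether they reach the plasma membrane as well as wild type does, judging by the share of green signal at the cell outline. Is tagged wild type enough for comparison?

Yes, it is. Each mutant would need its own donor-only reference if you were calculating FRET from lifetimes, since a mutant construct's unquenched lifetime can differ from wild type's. Your answer depends on where the fluorescence is, and no lifetime enters it.

Image cells with similar expression at fixed, nonsaturating settings. Subtract background, draw a membrane mask from the surface stain, and divide the GFP signal inside it by the whole-cell signal. Repeat across independent transfections, and compare each mutant's fraction directly with that of wild type.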